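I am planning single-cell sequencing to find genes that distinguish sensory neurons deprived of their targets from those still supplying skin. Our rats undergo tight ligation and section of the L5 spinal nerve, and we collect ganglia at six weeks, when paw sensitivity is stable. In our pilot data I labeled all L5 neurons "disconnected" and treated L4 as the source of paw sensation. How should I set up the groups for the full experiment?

Assign connection status by tracing, because some L5 neurons may supply skin again by six weeks. Their axons can detour around an intact ligature, carrying sciatic impulses by two weeks and arriving in the paw by three to four. Your "disconnected" group could then contain reconnected cells, blurring the contrast you want.

Inject DiI into the paw immediately after transection. At harvest, view the ventral face of the ligature under magnification, since new nerve is easy to overlook before it turns from translucent to white. Sort labeled and unlabeled L5 neurons separately. Labeling supports paw reinnervation, but unlabeled cells may have reached uninjected tissue.

Regrowth may vary with the surgery, so check function in companion rats. Stimulate the sciatic nerve and probe the skin while recording centrally cut, 30–50 µm filaments from most of the L5 dorsal root.

Add a first-week group as a reference without paw contact, allowing for its different injury stage. At an upper rate of 4 mm/day, covering 100 mm takes about 25 days. Describe six-week paw sensation as potentially using both routes.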